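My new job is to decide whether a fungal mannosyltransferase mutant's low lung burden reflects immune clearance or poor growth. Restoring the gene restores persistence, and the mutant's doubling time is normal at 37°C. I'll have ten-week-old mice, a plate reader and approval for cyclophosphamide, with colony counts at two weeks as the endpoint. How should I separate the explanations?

A stray second mutation would be everyone's first concern, but complementation answers that. The weaker link is inferring "no growth defect" from a single benign condition. A shortage can be harmless until another pressure joins it. Cultured neurons live on little glucose, for example, but that supply leaves them vulnerable to a glycolysis inhibitor, possibly by limiting fuel flow.

Here the shortage is mannosylation, and the added pressure is a mouse's nightly approach to 38°C, where such a mutant can fail. Cyclophosphamide may lift that pressure through roughly 1°C of cooling. Both tests would then exaggerate immunity's role.

I'll start with all three strains at 36, 37, 38 and 39°C, using curves and spot plates, and probing central and edge wells to ±0.2°C. Then I'll compare vehicle, drug, and drug with warming to vehicle temperatures, monitoring both light phases and dark. Only rescue that survives warming will count towards an immune explanation.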